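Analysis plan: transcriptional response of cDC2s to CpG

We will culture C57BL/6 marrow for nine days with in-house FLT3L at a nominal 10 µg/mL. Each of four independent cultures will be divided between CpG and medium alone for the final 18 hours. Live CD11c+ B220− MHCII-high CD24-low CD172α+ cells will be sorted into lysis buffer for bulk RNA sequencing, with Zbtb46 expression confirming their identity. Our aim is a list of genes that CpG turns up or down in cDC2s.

Libraries will be made from the CD115− CX3CR1− fraction of this gate. About half of the unstimulated gate can be CD115+ CX3CR1+ DC-lineage precursors, which express macrophage genes and take up more antigen than cDC2s but prime naive T cells poorly. They already express Zbtb46, so that transcript cannot establish purity. Eighteen hours of CpG sharply reduces this population, and unsplit libraries could show apparent gene repression that reflects changed composition.

We will block Fc receptors for 20 minutes and stain for 30, both at 4°C, adding CD115, CX3CR1 and CD83 to the panel. Fluorescence-minus-one controls will define the new boundaries. Since the expected proportion comes from a single laboratory, we will read our own baseline from the medium-only samples.

For every sample, we will record the frequencies of double-positive cells and of mature CD83+ and immature CD83− double-negative cells. These will be reported separately from the expression results. Differential expression will then be tested between CpG-treated and untreated double-negative cells, paired by culture.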